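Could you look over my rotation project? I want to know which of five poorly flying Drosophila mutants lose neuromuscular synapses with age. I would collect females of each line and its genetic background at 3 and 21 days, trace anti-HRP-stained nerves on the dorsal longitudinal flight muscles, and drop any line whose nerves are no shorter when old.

Keep all five for now. Aging females of several flight-impaired mutants lose synaptic markers on these muscles while nerve length stays level or increases, and your rule would discard any line like them. Some lines do shorten, so pilot tracing alongside Synapsin staining and a flight test. Working blind, identify boutons, the terminal swellings, by anti-HRP alone, then calculate each fly's percentage containing Synapsin. Compare each line's change with its background's. Wherever that percentage falls beyond controls without shortening, keep the line, rank it by markers and add the postsynaptic marker dPak.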